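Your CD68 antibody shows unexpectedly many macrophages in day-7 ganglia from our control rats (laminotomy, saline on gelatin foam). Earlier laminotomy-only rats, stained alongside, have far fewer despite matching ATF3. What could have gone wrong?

The staining is probably accurate, and the likeliest explanation is the gelatin foam. Like collagen sponge, it is resorbed through a macrophage response that is well under way at day 7, and this may raise counts even in ganglia it doesn't touch. Surgery alone can induce ATF3, so matching levels argue against extra nerve damage, while the low counts in tissue stained alongside argue against an antibody or run problem.

I would check these possibilities in order:

1. The foam may be provoking a normal local reaction. On H&E and CD68 sections, look for macrophages and giant cells around remnants, and compare nearby ganglia and spinal nerves with distant or contralateral ones. Counts that fall with distance support this. A smaller, uniform piece may help, but placing it clear of the ganglion may not prevent the rise.
2. The foam or saline may have introduced endotoxin or infection. Abundant neutrophils, or high counts confined to one lot or surgery day, would point this way. Use fresh sterile foam and single-use injectable saline.
3. The cohorts may differ in fixation or storage. Older cut sections can lose antigenicity, making the earlier rats look low. Recut both sets from the blocks and stain adjacent sections for Iba1 to confirm the difference.

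Include rat spleen as a positive control and a section without primary from each cohort. If you use an anti-mouse secondary, choose one adsorbed against rat, because inflamed tissue contains more rat IgG. Count nucleated cells per tissue area as well as stained area, since activation increases CD68 in macrophages already present.

To settle it for your foam, run laminotomy alone and laminotomy with saline foam concurrently, with about four to six rats each, scored blind. If the foam is responsible, these rats are still the right vehicle control for a treatment delivered on foam, and you can compare against them as planned. Should that background mask the effect you need to measure, try a later time point, around four to six weeks, or pilot delivery without foam.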